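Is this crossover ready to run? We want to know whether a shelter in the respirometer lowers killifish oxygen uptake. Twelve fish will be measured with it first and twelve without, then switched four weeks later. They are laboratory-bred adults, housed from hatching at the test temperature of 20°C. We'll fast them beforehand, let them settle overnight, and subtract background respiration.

With any repeated measurement, I ask whether the first condition leaves a state that persists into the second. Living material often retains its past, as when brain organoid slices left floating for days fail to stick to glass that suits fresh ones.

Killifish do this with warmth. Warm acclimation and heat-tolerance testing can leave metabolism depressed after four weeks in the cold, and balancing the order doesn't cancel it. But that requires an earlier exposure warmer than the test. Your fish live and are measured at 20°C, with no heating trials, so there is no thermal difference to carry over.

Go ahead with your equal intervals and balanced order, and analyse the paired measurements as an ordinary crossover.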